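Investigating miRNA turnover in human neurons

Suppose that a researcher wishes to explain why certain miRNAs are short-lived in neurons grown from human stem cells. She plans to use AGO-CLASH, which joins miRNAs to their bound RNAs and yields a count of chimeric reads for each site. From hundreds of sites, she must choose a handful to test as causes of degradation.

Choosing only the most frequently recovered sites is risky. For conserved, well-paired sites from mouse embryos, frequency says little about which cause degradation in fibroblasts. In Drosophila S2 cells, however, triggers often top the list. Results vary among laboratories, and the matter is unsettled for human cells.

The researcher should therefore enrich with biotinylated probes for her own miRNAs and for several whose triggers are known and active in her neurons. She can then see where those triggers fall by count and by pairing energy, before and after filtering.

A reasonable starting procedure, not known to beat the alternatives, retains conserved UTR or noncoding sites with perfect seed matches and extensive 3′ pairing. For each miRNA, she selects the three expressed sites with the lowest free energy against its 3′ region alone. Counts can help if they recover her controls, but scarce, well-paired sites remain eligible.

Most candidates will fail. She should advance those for which two CRISPR interference guides each elevate the miRNA but not its passenger strand, and accept a trigger when site deletion elevates the miRNA and weakens its response to ZSWIM8 loss.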